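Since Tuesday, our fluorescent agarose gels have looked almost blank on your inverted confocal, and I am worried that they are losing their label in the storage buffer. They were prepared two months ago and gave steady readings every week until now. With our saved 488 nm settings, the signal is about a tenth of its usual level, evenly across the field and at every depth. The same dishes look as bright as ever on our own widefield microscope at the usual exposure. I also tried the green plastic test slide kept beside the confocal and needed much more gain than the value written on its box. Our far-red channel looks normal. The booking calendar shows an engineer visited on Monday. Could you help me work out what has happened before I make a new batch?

Your gels are almost certainly fine, so please don't make a new batch. They are as bright as ever on your widefield, and the plastic slide is also dim on the confocal, which puts the fault in our 488 nm excitation or green detection. Monday's visit is the likely trigger.

My first suspect is reduced 488 nm power, from disturbed fiber coupling or a changed calibration. Next is a changed filter, dichroic or detection window that your saved settings now call up incorrectly. Pinhole misalignment is less likely, given the normal far-red signal.

To narrow it down, image the test slide with a green configuration built from scratch. If that restores the signal, your settings just need rebuilding. Otherwise, open the pinhole fully and compare the brightening with that of a similarly thick far-red sample. A much larger jump in green suggests misalignment. We should also measure 488 nm power at the objective, since a low reading confirms an excitation fault and a normal one points to detection.

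Please send us one original file from before Monday and one from after, so we can compare metadata and ask the engineer to correct whatever changed. Meanwhile, store the gels as usual, use your widefield, and flag confocal readings taken since Tuesday. After the repair, image the slide and a gel together, because your baseline may have shifted.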